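**Checking a kidney Cre driver before interpreting the skeleton**

In mice with floxed Fgfr1, the proximal tubule driver γGT-Cre gives an excision signal in spine while long bone tests negative. The spinal signal rests on very little evidence. The phenotype is clear: the knockouts are small, most have curly tails, and somewhat under half have vertebral deformities, including wedging and fusion. A validation panel that lets one long bone represent the skeleton misses the signal, and invites you to credit every skeletal change to the kidney.

The cause of the malformations is unknown. One possible explanation is that Cre deletes the gene in cells that control spinal development. Proximal tubule dysfunction, or the Cre transgene itself, could instead be responsible.

Whenever you attribute growth or bone changes to a kidney knockout, make these checks.

1. Run excision PCR separately on kidney, spine and long bone from several animals, with Cre-negative controls. Use Cre-positive flox/+ mice, because an inherited excised allele is present in every tissue and would mimic new excision.
2. Inspect tails and radiograph spines across the cohort, since not every mutant is affected. Report malformation frequency by genotype. Include Cre-only controls and, in null/flox designs, Cre-negative null/flox controls.
3. Report limb measurements separately from spinal and whole-body values, alongside mineral and hormone measurements. Excision-negative bone is not necessarily normal: the γGT-Cre knockouts have less femoral trabecular bone, for unknown reasons. Deformed vertebrae could distort body length and whole-body bone density whatever caused them, although the size of any distortion isn't established.

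This pattern is known for one γGT-Cre line with Fgfr1, in adult C57BL/6J mice. Deleting the same gene with the distal tubule driver Ksp-Cre gives no detectable excision across a broad panel of other tissues and leaves the spine and tail normal, although those mice waste calcium and have thinner femoral cortex. Whether the problem extends to other floxed genes, backgrounds or proximal tubule drivers isn't established, so check those too.

If the spine is negative and normally formed, concern is lower, though bulk PCR can miss rare recombined cells. If you did not sample it, list the tissues tested and say that spinal deletion is not excluded. If it is positive or malformed, treat spinal measurements, body length and whole-body density as potentially confounded, and do not yet credit the kidney. The first thing to try then is an independent driver for the same segment that tests negative in spine. A skeletal change that persists with a comparable renal defect points to the kidney.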